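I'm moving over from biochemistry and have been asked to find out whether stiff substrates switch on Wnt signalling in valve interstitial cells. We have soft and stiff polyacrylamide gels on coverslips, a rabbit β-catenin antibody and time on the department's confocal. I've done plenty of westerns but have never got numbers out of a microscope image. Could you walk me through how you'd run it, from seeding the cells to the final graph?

I'd measure the nuclear-to-cytoplasmic β-catenin ratio per cell and confirm with AXIN2 qPCR, since nuclear protein alone doesn't prove transcription.

- Coat both gels identically using sulfo-SANPAH and collagen I (0.1 mg/ml). Seed early-passage cells at about 5,000/cm², since contacts complicate the readout, and culture for 48 hours.
- On both stiffnesses, include a positive control (3 µM CHIR99021 for the final 24 hours), vehicle and secondary-only staining.
- Fix in 4% paraformaldehyde for 15 minutes, permeabilise with 0.1% Triton and block in 3% BSA. Apply primary overnight at 4°C (try 1:200), then fluorescent secondary, DAPI and phalloidin.
- Invert the gels onto glass-bottomed dishes in PBS. Choose fields using DAPI and collect 40x z-stacks, covering about 100 cells per condition. Keep settings fixed and avoid saturation, as with a western.
- In Fiji or CellProfiler, outline nuclei from DAPI and measure mean β-catenin in each nucleus and a thin surrounding ring. Subtract each compartment's secondary-only background, then divide nucleus by ring. Use the mid-nuclear slice, because projections make flatter cells look different.

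Plot the ratio beside both intensities, showing cells as faint dots with the means of three or more independent experiments on top. Run a paired test on those means.

A rise in both nuclear intensity and ratio supports activation. Brighter nuclei alone may just mean more β-catenin everywhere, which TGFβ can cause in fibroblasts without activating Wnt targets. That varies between cell types and may not apply to stiffness, so check against AXIN2.

Pilot CHIR against vehicle first to check your ratio detects a shift. If stiffness does raise the signal, 2 µM IWP-2 will test whether it needs secreted Wnt.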